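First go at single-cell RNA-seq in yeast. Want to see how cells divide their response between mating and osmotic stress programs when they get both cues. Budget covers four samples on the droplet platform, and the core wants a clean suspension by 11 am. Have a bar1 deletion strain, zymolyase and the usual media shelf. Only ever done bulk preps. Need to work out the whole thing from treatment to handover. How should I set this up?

I'd run untreated, alpha factor, KCl and both at one time point, fixing the cells before removing their walls. Digesting live cells in sorbitol would trigger the stress response you're measuring. Fixing also lets you treat the day before.

Grow the bar1 strain (check it's MATa) overnight in synthetic complete at 30°C, reaching OD600 0.3 to 0.5 without saturating. Split it into four 10 mL cultures and add equal volumes of warm medium to give 10 nM alpha factor, 0.5 M KCl, both or neither, with matched solvent. Start with 20 minutes, since stress transcripts peak early and fade. Pilot 10, 20 and 40 minutes by qPCR for FUS1 and STL1, and pick a time when both are up. If stress barely affects FUS1, try less pheromone.

I'd choose KCl because sorbitol combined with pheromone can kill cells at high doses over a couple of hours. A short, mild treatment may be harmless, but check the pilot cultures with 0.01% methylene blue before fixing. Sorbitol is fine in the buffers for fixed cells.

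Filter or spin for 30 seconds, with no water wash, resuspend immediately in RNAlater and store at 4°C. Freeze a parallel pellet for bulk comparison. Cold 80% methanol is a reasonable alternative if the core prefers it.

Start at 8:30 on handover day. Wash twice in cold 1 M sorbitol buffered to pH 7.5, then digest about ten million cells with RNase inhibitor, 10 mM DTT and, as a starting point, 0.5 mg/mL zymolyase 100T for 15 to 20 minutes at 30°C. Stop when about 90% lyse in a test drop with detergent. Wash gently at 500 g in cold sorbitol buffer with 0.04% BSA, strain, and count by hemocytometer. Deliver on ice at about 1,000 cells/µL, targeting 5,000 recovered per sample. Strainers pass yeast doublets, so check by eye.

Agree on the buffer beforehand, and warn the core that fixed cells fail viability stains. If spheroplasts prove fragile, ask about loading intact cells with zymolyase in the reverse transcription mix, which digests them inside the droplets.

Above all, rehearse once on all four conditions, checking RNA integrity afterward, because pheromone and stress both change how readily the wall digests.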